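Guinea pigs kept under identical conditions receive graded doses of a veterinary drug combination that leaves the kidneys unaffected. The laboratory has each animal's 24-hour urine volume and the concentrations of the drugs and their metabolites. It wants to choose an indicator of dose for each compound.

Amount is concentration times volume, so their logarithms add. Subtract dose-group means from log concentration and log volume to get c and v. Log amount then has residual variance Var(c) + Var(v) + 2Cov(c,v), or Var(c) + (1 + 2b)Var(v), where b is the slope of c on v.

Multiplying therefore reduces scatter only when b < −0.5. Uniform husbandry limits real dilution, and collection error pulls b toward zero. Most analytes can worsen, with even polar metabolites gaining little or losing. Evidence is sparse and comes from rats, so estimate b per analyte and retain concentration unless amount clearly fits dose better.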